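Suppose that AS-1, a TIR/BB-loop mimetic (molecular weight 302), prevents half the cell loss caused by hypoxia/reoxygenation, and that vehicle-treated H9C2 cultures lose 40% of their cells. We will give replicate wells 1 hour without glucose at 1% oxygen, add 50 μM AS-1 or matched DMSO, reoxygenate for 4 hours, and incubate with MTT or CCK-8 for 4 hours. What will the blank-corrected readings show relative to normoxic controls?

Both assays measure the reduction of a tetrazolium salt by metabolically active cells. MTT yields an insoluble purple formazan, which is dissolved and read near 570 nm. CCK-8 yields a soluble orange formazan, read directly at 450 nm. Within the linear range, blank-corrected absorbance is approximately proportional to the number of living cells, provided that reducing activity per cell is similar between groups.

That last condition deserves a moment, because oxygen and glucose deprivation disturb the NADH and NADPH supply on which the signal depends. Here, however, the deprivation lasts only an hour, and survivors have four hours to recover in normal medium before the reagent is added. Both injured groups share this history and the same DMSO exposure, so residual metabolic depression might lower both readings a little but is unlikely to erase their separation. AS-1 at 50 μM, about 15 μg/ml, is also unlikely to generate colour itself, since it is a simple amide without a thiol, catechol or similar reducing group.

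The readings should therefore follow cell survival. With normoxic controls set to 100%, vehicle-treated cultures lose 40% of their cells and read about 60%. AS-1 prevents half of that loss, leaving a 20% loss and a reading of about 80%.

For illustration, if normoxic wells gave a corrected absorbance of 1.00, vehicle wells would give roughly 0.60 and AS-1 wells roughly 0.80. The treated signal would be 20 percentage points above vehicle, or about one third higher in relative terms.

MTT and CCK-8 will give different raw absorbances, but after normalisation both should show the same partial rescue, with normoxia at 100%, AS-1 near 80% and vehicle near 60%.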